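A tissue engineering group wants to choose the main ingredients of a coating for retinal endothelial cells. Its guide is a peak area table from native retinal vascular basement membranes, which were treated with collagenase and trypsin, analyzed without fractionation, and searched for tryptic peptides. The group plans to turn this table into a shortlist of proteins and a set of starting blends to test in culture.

Carry collagen IV forward at its measured share, without multiplying it by a guessed factor for collagenase losses. The reason follows from how the table arises.

A protein's area is the sum of its assigned peptide areas. Collagenase removes many helical contributions from that sum, but leaves the NC1 domains available to trypsin. These are the likely, though unproven, reason that collagen IV still supplies about an eighth to a fifth of matrix signal. Treating that signal as a tiny remnant and scaling it up tenfold would let an assumption dictate the coating. Excluding it as unmeasurable would omit a major ingredient and inflate every other share.

Remove cellular contaminants, then compute 100 × family area / total matrix area. Check that collagen IV is prominent and its α1 area is about double its α2 area. If it is weak, review solubilization and NC1 peptides first.

Shortlist collagen IV together with the laminins. Because signal shares are not mass fractions, and collagen may still be underestimated, test a range of blends. Matching native amounts would require absolute standards.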